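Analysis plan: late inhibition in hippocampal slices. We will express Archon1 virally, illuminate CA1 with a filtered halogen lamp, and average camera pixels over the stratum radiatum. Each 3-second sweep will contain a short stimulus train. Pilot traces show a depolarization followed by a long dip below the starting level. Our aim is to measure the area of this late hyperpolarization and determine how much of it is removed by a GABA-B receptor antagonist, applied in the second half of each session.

The dip must first be separated from baseline drift. With lamp excitation and tissue averaging, Archon1 recordings can lose several percent in 3 seconds, which can exceed the evoked response. Its photostability in laser-lit single cells offers no assurance here. Integrating below the prestimulus level would count fading as inhibition, and any slowing of that fading during the session would resemble a drug effect.

The expected size rests on limited evidence, and fading autofluorescence is only a possible cause, so we will measure drift directly.

1. In every field, both before and during drug application, we will interleave unstimulated sweeps with identical illumination and duration. Some will be reserved for validation.
2. From unfiltered unstimulated traces, we will calculate percentage loss as 100 × (F_start − F_end) / F_start. We will report it with resting brightness and absolute loss.
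3. We will image unlabeled slices with the same filters and settings to estimate how much brightness and fading come from background.
4. Within each field and drug condition, we will calculate ΔF/F = (F_stimulated − F_unstimulated) / F_rest. We prefer this to an exponential fitted outside the response, because population signals take hundreds of milliseconds to subside and the proposed hyperpolarization could occupy much of the remaining sweep.
5. We will apply the same correction to the reserved unstimulated sweeps, which should become flat. Their residual area, measured in the same predefined late window as the response, will show how much apparent inhibition the procedure can produce alone.
6. Only then will we integrate the corrected dip and compare its area before and during the antagonist, treating measurements from each slice as paired.

We will interpret the dip, and any change in it, only if it clearly exceeds the residual. Otherwise, we will report that late inhibition could not be resolved in these recordings.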